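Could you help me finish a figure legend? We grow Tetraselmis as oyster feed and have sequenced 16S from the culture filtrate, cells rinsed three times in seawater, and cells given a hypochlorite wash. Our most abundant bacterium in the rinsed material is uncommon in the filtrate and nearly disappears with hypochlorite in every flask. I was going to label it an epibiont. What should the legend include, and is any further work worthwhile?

Change the label to "closely associated, location unresolved," and print the rinsed and bleached percentages beside it. Your filtrate comparison supports association, but the wash cannot establish position. Bacteria that do inhabit algal cells can make up a third or so of reads before bleach and just a few percent afterward.

Have the legend name three possibilities: attachment to the surface, an internal bacterium with an abundant external stage, and destruction of internal DNA by the treatment. All three would give agreement among flasks. The last is only a proposal, and little is known about how hosts differ, so check Tetraselmis itself.

Start by building a tree to see whether your sequence belongs to an obligately intracellular lineage, and screen with 18S for other possible hosts. Put most of your effort into fluorescence in situ hybridization, with a probe for this taxon and an antisense control. View confocal stacks from the side to distinguish the cell interior from its covering, scoring many cells at several culture ages. Add transmission electron microscopy if available, and let the images determine the final label.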